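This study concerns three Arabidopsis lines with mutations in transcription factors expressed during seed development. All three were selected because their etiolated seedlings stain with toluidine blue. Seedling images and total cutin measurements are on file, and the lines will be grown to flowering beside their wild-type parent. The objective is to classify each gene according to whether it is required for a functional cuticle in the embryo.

Dye uptake in a seedling reflects both the cuticle made in the seed and whatever happened to it after germination. Lines with normally staining embryos can therefore pass our selection. Cutin totals cannot resolve this, as leaky mutants may have normal amounts. Classification will rest on embryo staining.

Only fully expanded, undried embryos will be eligible, because wild type remains permeable after its cuticle looks continuous and starts excluding dye only around mid torpedo. A stained wild-type series will fix the harvest age. Siliques from marked flowers will be collected in parallel, with stage confirmed for every line.

Intact dissected embryos will receive 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 for one minute in baskets, then five tap-water rinses. Substantial wild-type staining will halt interpretation until staging and handling have been checked.

We will record the fraction stained and the extent of staining against undyed controls, listing malformed embryos separately. Leakage in both embryos and seedlings will be classed as supporting an embryonic defect, and leakage confined to seedlings as probable later failure. Scoring is visual and concerns one hydrophilic dye. How often the two stages disagree is not established, so every line will be tested at both.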